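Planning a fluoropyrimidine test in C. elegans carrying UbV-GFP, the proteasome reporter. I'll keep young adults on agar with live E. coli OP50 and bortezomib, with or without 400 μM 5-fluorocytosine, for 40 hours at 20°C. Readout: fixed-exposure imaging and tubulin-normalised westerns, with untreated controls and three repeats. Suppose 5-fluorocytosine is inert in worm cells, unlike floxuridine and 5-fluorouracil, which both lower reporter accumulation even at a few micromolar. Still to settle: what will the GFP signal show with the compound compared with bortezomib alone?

An inert compound should leave the signal unchanged, but could the live food metabolise it? E. coli has cytosine deaminase, which converts 5-fluorocytosine to 5-fluorouracil, and the worms will be eating these bacteria for 40 hours. Converting roughly 1% of 400 μM would supply the few micromolar needed, so this is very likely to matter. I'll add plates with a deaminase-deficient (codA) strain and its parent, including 5-fluorouracil as a positive control. The 5-fluorocytosine effect should largely disappear on the mutant.

On live OP50, I expect lower GFP than with bortezomib alone, in both images and westerns, because the bacteria make the active drug.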